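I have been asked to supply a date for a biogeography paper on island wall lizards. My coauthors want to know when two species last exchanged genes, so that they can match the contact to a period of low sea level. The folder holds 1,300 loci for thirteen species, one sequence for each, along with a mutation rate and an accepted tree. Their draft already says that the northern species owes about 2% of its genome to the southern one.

A date means nothing unless the contact is real, and 2% from lone sequences is fragile. A quick bpp triplet might endorse it firmly, while adding species or modelling other exchanges might erase it or bring it back. That warning rests on little evidence, so I'll test it on these lizards.

The thirteen-species runs go in first, with the tree fixed and loci divided randomly in two. I'll identify the big exchanges elsewhere, checking ancestral branches and sister pairs too. Then I'll try several triplets and some sets of five that contain those lineages. Crucially, both the fives and the thirteen run once with the big exchanges and once without.

Using a uniform prior on the introgression probability φ, I'll score each direction by B ≈ Prior(φ<ε)/Posterior(φ<ε), with ε at 0.01 and then 0.001.

If B exceeds 100 everywhere, the full set included, I'll convert the event's time to years. If the verdicts split, my coauthors get "contact unresolved" and no sea-level story. Phased data from more northern lizards might help, though that remedy is untested.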